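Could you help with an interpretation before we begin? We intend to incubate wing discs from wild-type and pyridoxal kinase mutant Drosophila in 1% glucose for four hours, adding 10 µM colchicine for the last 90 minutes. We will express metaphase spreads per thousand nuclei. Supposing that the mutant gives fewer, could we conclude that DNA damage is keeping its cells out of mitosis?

Smaller mutant discs would not explain it, since you are normalizing to nuclei. But your count depends both on the biology and on how well a reagent captures it. Where the tested condition makes that reagent less effective, a failure of capture looks like a shortage of events.

Your mutant cells could enter mitosis normally, slip through the colchicine block, and leave you crediting a damage checkpoint for the missing spreads. In larval brains of this mutant, 1% glucose leaves around 40% of mitotic cells with spindles after the same treatment. I cannot say whether discs behave likewise, so your conclusion would have to wait.

Immunostain parallel discs for tubulin and look for anaphases in both genotypes. If mutant spindles persist, try 1.7 mM tyrosine from the beginning in all dishes. In brains it removes about half the resistance with no detectable change in breakage, but verify both points in discs. Do not use pyridoxal phosphate to settle this question. It improves arrest and reduces breakage together, so a recovery in metaphase numbers would fit either explanation.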